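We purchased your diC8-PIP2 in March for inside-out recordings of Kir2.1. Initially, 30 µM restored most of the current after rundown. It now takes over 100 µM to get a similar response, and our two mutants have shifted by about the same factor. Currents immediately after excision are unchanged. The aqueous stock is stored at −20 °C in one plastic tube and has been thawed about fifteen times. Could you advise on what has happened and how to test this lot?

The likeliest explanation is that your stock has lost active lipid through repeated thawing, by hydrolysis or adsorption to the tube. A similar shift in all three constructs, with unchanged initial currents, suggests that roughly a third of the nominal concentration is reaching the patch. That doesn't yet implicate the lot, which worked initially.

- First, bring the stock to room temperature, vortex, briefly bath sonicate, and dilute into fresh solution. Recovery would indicate incomplete redissolution or a solution problem. Keep that solution free of magnesium and calcium, which reduce the available PIP2.
- Next, compare old stock with a freshly dissolved vial at 10, 30 and 100 µM on the same wild-type patches, alternating the order. If an unopened vial of the same lot works, storage was responsible.
- If both are weak, test another lot. Normal potency there implicates the original material, while another weak response points to delivery, so check the tubing and outlet position.

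For the replacement, prepare single-use aliquots at about 1 mM in glass or low-binding tubes, store them at −80 °C, and dilute on the day. Repeat recent concentration-response measurements, as the loss was probably gradual.

If fresh material also underperforms, please send us the lot number and comparison traces so that we can investigate.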